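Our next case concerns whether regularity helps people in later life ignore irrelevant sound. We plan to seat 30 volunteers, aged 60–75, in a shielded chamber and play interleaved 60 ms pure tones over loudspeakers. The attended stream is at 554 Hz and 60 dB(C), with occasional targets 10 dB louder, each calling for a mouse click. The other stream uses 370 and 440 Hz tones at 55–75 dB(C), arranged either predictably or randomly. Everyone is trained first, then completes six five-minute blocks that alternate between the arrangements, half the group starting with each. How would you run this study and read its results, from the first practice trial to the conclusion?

Let's put the levels side by side. Our standards are 60 dB and targets 70 dB, within a distractor range of 55–75 dB, so clicking at anything loud won't work. Listeners must follow the 554 Hz stream, about four and seven semitones above the distractors. That is separable but still allows interference, which is where regularity can help.

Could audibility run out? Age-related loss is mainly at higher frequencies. Thresholds here might be roughly 15–30 dB SPL, leaving even the softest tones some 25 dB clear. We would check audiograms and calibrate each frequency at head position. Could performance saturate? A 10 dB step is easy alone, but louder distractors make it much harder. Most listeners would need near-perfect scores to hide a benefit, which is unlikely and would show in practice.

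We would train with the attended stream alone, then add distractors, giving equal exposure to both arrangements. We would match tone frequencies, level distributions and target timing across conditions. Tones may arrive several times a second, while clicks take roughly half a second, so we would space targets at least about two seconds apart and score a fixed window, perhaps 0.15–1.2 seconds. Fifteen minutes per condition then allows a couple of hundred targets. A short pattern should be learned within seconds, well inside a five-minute block, while alternation, counterbalancing and breaks handle slower practice and fatigue.

Finally, we would calculate each person's d′ per condition, counting false alarms over comparable target-free windows, and test the paired difference. Thirty people give about 80% power for a mean difference just over half its standard deviation. The design should work, and we would expect modestly higher d′ with predictable distractors. That would show that older listeners use regularity to ignore irrelevant sound, though whether they match younger listeners requires a younger group.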